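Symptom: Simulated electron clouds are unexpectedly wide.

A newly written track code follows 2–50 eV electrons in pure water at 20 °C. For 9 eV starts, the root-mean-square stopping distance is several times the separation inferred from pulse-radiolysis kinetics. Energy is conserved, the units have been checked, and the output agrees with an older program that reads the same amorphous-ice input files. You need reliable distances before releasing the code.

Switch the elastic channel to liquid-water mean free paths together with their corresponding differential cross sections. Your programs agree because they share inputs that bend trajectories too little for the liquid. Flawless isotropic sampling of ice momentum-transfer values still overshoots, most severely below 20 eV, and tuning a prefactor at 9 eV leaves errors elsewhere.

Obtain σ_el from 1/(nλ_el), taking n as 33.4 nm⁻³. Select θ from the inverted cumulative distribution of (dσ/dΩ)sin θ and choose a uniform azimuth. Make sure σ_el(1 − ⟨cos θ⟩) returns the liquid momentum-transfer cross section. If you have no angular data, use that momentum-transfer cross section isotropically and accept some loss of accuracy.

This remedy has not been confirmed in every laboratory, so test it before release. Aim for about 7–8 nm root-mean-square at 8–14 eV, multiplying any quoted Gaussian spur width by √3 before comparing. Also require agreement with photoinjection distances below 2.5 eV. If an excess persists around 5–15 eV, investigate transient anion capture next, and document the output with it on and off.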